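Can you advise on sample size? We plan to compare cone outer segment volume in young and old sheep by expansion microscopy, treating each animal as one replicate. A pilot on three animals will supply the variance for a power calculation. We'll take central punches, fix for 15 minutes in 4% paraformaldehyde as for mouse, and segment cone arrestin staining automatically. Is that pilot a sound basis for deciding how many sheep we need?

Counting cells as independent replicates is the familiar trap, and you avoid it by counting animals.

The pilot does assume that a preparation transferred between species preserves the shape of something easily deformed. If soft, layered material is only partly stabilized before enlargement, it can swell by different amounts in different places. The spread then partly reflects processing, and replication cannot remove any accompanying bias.

Dog outer segments swell unevenly and break after your fixation, probably because their membrane stacks are too loosely held, although their cilia look fine. Sheep need checking for the same problem. If they have it, your variance is likely to be inflated, and you could recruit extra animals merely to measure distorted volumes more precisely.

Make the pilot settle fixation first. For dog retina, 3 hours in 4% paraformaldehyde followed by 24 hours in 2% preserves outer segments better, without a detectable effect on expansion or ciliary protein localization. Give one eyecup from each pilot sheep that schedule and the other 15 minutes, allowing an extra day. Inspect cone arrestin and rhodopsin against unexpanded sections, and separately confirm that gel diameter increases about fourfold. Estimate your variance only from a schedule that passes both checks, and use it for both age groups.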